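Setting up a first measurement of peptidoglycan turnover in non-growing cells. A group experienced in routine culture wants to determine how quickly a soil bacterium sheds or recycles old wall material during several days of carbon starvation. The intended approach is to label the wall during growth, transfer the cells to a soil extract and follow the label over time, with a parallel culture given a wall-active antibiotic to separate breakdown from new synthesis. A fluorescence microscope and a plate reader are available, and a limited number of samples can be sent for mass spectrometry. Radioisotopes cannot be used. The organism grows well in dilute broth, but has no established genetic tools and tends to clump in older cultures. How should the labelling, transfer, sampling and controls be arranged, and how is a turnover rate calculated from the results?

Use a fluorescent D-amino acid pulse and chase, validated by stable isotopes, since the dye can be removed without wall breakdown and cannot report recycling.

- Grow for about five generations with 250 to 500 µM HADA. Wash three times and resuspend in filter-sterilised soil extract, confirming that counts plateau.
- Sample three independent cultures at 0, 2, 6, 12 and 24 hours, then daily. Fix and image cells at constant settings, and read filtered supernatants against standards in extract.
- Include unlabelled cells, killed labelled cells and a cytoplasmic enzyme assay for lysis. Disperse clumps gently before counting.
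- Choose an antibiotic concentration that blocks fresh HADA incorporation without lysis. Test this on starved cells in soil extract, early and late in the incubation, since broth potency may not carry over. If possible, compare drugs acting at different steps, such as fosfomycin and a beta-lactam. Treat this arm cautiously, because wall antibiotics can trigger autolysis.
- For mass spectrometry, grow on a carbon-13 substrate and analyse muropeptides and supernatant at three or four times. Heavy fragments outside indicate shedding, while mixed heavy and light muropeptides suggest recycling. Include one antibiotic-treated sample to check that new wall stops appearing, since HADA can also enter by exchange.

Fit background-corrected label per cell to F(t) = F0 exp(-kt), adding a plateau if needed. The half-life of the labile fraction is 0.693/k. Subtract the killed-control rate and any growth rate. Recycled isotope stays in the wall, so its loss measures net turnover.

Pilot the labelling first. If HADA is weak or the extract fluoresces strongly, use alkyne D-alanine with click detection after fixation.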